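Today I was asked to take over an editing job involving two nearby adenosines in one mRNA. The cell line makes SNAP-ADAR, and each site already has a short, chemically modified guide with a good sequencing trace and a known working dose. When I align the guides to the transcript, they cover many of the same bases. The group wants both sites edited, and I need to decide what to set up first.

Two guides cannot pair with the same bases at once, but do they need to? Each only has to stay long enough for deamination, and the inosine remains afterward. The modifications keep a guide intact without necessarily keeping it bound. If these guides come and go, as they seem to, a staggered schedule or a dual-site design would cost time for no clear gain.

So I will put both into one transfection mix at their working doses. Brief binding is only inferred, and from little evidence, so I also want each guide paired with a distant, enzyme-recruiting guide at the same total dose. That keeps the demand on the enzyme pool comparable.

I must mop up leftover guide with complementary DNA before reverse transcription, then read G/(A+G) at each site. If editing suffers with any partner, I will titrate the dose. If it suffers only with the overlapping partner, I will have a reason to stagger or redesign. Otherwise I keep the mixture, and sequence individual amplicons if we need to know how often the edits coincide.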